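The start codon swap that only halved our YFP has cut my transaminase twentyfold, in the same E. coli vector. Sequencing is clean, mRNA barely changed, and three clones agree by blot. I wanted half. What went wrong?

Most likely, nothing is wrong with the construct. A start codon's strength can shift severalfold between genes, even in the same vector, and even GUG and UUG can change rank, so the YFP value doesn't carry over. One likely reason is that the first 30 or so coding bases fold together with the upstream leader. An open ribosome binding site tolerates weaker pairing with the initiator tRNA, whereas a partly buried one can depend heavily on AUG. The changed base may also stabilise a hairpin over the start. Clean sequence, steady mRNA and three matching clones all fit a drop in translation initiation.

To get half, randomise the transaminase's own start codon with an NNN primer and screen against the AUG original. First check the opening codons for another in-frame start, which could sustain expression whatever you substitute. Many variants may be inactive, but 100 colonies give a 99 percent chance of a hit if any of three codons would do. If assays are scarce, try the nine single-base variants of AUG. Measure the transaminase itself, ideally by lysate activity with added PLP, then sequence, rebuild and blot the best. If the original makes inclusion bodies, half the total protein may give nearly the same activity.

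If you prefer a fluorescence prescreen, fuse the transaminase's leader and first 30 codons to YFP, minus its own start, so that the context carries over.

To check folding, run both versions of both genes through RNAfold, using roughly 40 bases on either side of the start, and through a translation predictor such as the RBS Calculator or OSTIR. Look for pairing over the Shine-Dalgarno sequence or start codon that is specific to the transaminase. If you find it, synonymous, AT-rich changes in codons 2 to 10 may restore much of the expression, though not necessarily to half.

The two measurements may also not be comparable. The original YFP may have been near the cell's expression ceiling, hiding part of the codon's effect, so compare that pair at lower induction if you can. Blots can also exaggerate ratios. Run your mutant beside twofold dilutions of the original, using whole-cell lysate, and see which lane it matches.

If no codon gives half, restore AUG and weaken the Shine-Dalgarno sequence instead, leaving the coding region alone. Design six to eight variants with single-base or spacing changes, predicted to give about 20 to 100 percent of the original. Predictions are often off by twofold or more, so measure these too. Should no variant land close enough, keep the original start region and try slightly weaker promoters.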